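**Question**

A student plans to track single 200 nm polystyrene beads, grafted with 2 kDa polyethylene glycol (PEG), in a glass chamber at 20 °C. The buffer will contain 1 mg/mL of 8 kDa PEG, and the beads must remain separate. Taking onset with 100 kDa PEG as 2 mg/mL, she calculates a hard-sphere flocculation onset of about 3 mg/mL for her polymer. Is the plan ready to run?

**Model answer**

The calculation applies a rule for one kind of surface to another, so it may build in properties that the new surface lacks. Indeed, these beads need roughly 40–50 times more short PEG than 100 kDa PEG by mass, around 80–100 mg/mL, before they separate and settle. Penetration of the grafted layer is a possible reason. Someone trying to flocculate them would underdose badly.

For that error to spoil an experiment, however, success must depend on reaching onset or knowing its value. This student only needs to stay below it. Her 1 mg/mL is already under the calculated threshold, and the true threshold is higher still. She can use the buffer as planned and track the beads, with no polymer titration.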